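An enzymologist would naturally assume that pectins sold with different amounts of methylation reveal how much methylation an enzyme likes. But these plant sugar chains also come in different lengths. Shorter chains tend to be cut faster, though causation is unproven, so a fragmented product can create a false favourite.

Cell biologists face something similar when scoring how closely two proteins coincide in super-resolution images. A rare protein gives a speckled signal, which probably depresses the score, so merely making more protein can resemble closer association. Both comparisons could go astray because the samples differ in a second way that the number may also register.

Consider a question from the animal house.

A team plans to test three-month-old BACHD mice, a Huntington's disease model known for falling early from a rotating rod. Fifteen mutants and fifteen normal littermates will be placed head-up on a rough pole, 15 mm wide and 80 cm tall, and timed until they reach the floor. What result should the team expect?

A stopwatch, too, registers more than its user intends, and favours any group with another means of saving time. Coordination is the intended subject, as methylation preference and protein association were above. The counterpart of short chains or plentiful protein might be sliding, poor braking or a rush to escape, none yet tested as the explanation. Clumsy mice could then be declared unusually agile.

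The team should be prepared for the mutants to win. BACHD mice can descend faster from 2 to 12 months, whereas another model, heterozygous zQ175, can be slower at six months. These directions come from one laboratory, and results elsewhere are mixed, so a local pilot and two-sided statistics are needed. The team should film each trial, time starting and turning separately, and count slides and falls. It should then compare controlled descents alone, stating how many trials each genotype lost.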